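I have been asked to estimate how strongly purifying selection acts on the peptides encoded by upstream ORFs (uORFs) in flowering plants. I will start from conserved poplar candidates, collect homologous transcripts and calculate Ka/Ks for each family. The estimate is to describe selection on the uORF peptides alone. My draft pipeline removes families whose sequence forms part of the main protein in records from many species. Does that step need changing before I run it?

A real regulatory uORF can appear joined to its main ORF in database records. The S-adenosylmethionine decarboxylase family does so in about a quarter of homologous transcripts, so a step like mine can remove a regulator. If I were searching for regulators, I would keep conserved candidates with a fused fraction below 0.3 and regard the widely fused ones as unresolved.

But my estimate has to reflect selection on the uORF peptides alone. Wherever the same sequence also encodes part of the main protein, an amino acid change could be selected against because it harms that protein. Ka/Ks cannot tell me which product imposed the constraint. That holds whether or not the uORF regulates translation, so neither a fraction under 0.3 nor a positive reporter assay would make such a family suitable here.

I will list the removed families without calling them annotation errors, and state that the estimate covers families lacking widespread fusion. The exclusion stays in the pipeline, and I will calculate Ka/Ks on the rest.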